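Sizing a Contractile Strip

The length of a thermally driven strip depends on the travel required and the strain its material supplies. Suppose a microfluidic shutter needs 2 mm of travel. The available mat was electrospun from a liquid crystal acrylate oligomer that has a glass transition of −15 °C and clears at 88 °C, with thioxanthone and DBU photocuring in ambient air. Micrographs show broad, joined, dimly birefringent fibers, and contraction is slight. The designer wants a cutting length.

Before dividing travel by strain, remake the mat on a collector held near 50 °C. The present strain may reflect order lost while the fibers awaited crosslinking, which would make the calculated strip needlessly long. Chilling is the intuitive remedy, yet gelation is what fixes these fibers, and heat appears to hasten it enough to offset faster relaxation. Because the improvement is of unknown size, compare warm and unheated samples for fiber definition and birefringence after dichloromethane washing. Then size the strip from the better mat's reversible strain under the shutter's load.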